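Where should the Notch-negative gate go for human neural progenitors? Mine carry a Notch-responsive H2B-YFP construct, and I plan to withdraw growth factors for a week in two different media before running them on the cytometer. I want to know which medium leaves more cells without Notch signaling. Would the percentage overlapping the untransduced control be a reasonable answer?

That control tells you which cells are YFP-low. Calling them unsignaled takes another measurement.

Histone fusions are usually long-lived and roughly halve at each division when no more is made, so a medium that changes proliferation can change brightness. Division is not always the whole story, either. In mouse B cells with an H2B-Venus Notch reporter, cells further along plasma cell differentiation in LPS are more often dim at equal division number, and about half of marginal zone B cells are dim despite high Hes1. Whether human neural cells with your construct behave similarly is unsettled, so assume neither that the reporter is faithful nor that it fails.

Load a spectrally separate division dye before withdrawal, and stain for progenitor and neuronal markers at harvest. Compare the media within the same division number and stage. Most importantly, measure an endogenous target, such as HES5 or HES1, in dim and bright fractions, which will show any target expression that YFP misses.

Keep your gate, label it "YFP-low", and conclude that a medium lowers Notch activity only when the endogenous target falls along with YFP in matched cells.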